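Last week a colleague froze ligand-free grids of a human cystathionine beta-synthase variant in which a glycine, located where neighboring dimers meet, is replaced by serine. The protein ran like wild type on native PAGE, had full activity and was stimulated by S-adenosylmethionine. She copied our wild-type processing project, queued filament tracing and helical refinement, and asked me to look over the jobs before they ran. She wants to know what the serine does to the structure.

I would hold the tracing job and pick single particles first, because the serine sits at an assembly contact. Her grids could hold almost nothing but free dimers, which a tracer would pass over. Dimers can catalyze and respond to the activator, and oligomer bands in a gel do not establish long filaments in ice.

She should blob-pick at dimer dimensions, extract in a box 1.5–2 times the dimer's longest axis, and add a larger pick for tetramers. No helical symmetry should be imposed.

I would also melt both proteins side by side and subtract the wild-type melting temperature from the variant's. A drop of several degrees would strengthen the warning, although a destabilized domain could also cause it.

Some interface variants still polymerize, and the imaging evidence is thin, so her raw micrographs and reference-free classes must decide. If filaments appear, she can restore tracing. If none do, she should check wild type frozen at the same concentration in the same buffer before blaming the serine. Grids with activator need their own solubility check and screen.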